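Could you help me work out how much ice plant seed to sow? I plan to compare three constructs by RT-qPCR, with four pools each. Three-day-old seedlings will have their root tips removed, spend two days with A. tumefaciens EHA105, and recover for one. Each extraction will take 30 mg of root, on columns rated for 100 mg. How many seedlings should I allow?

Before counting, notice that you are sampling where the treatment is applied, and assuming that it takes effect there. A wound can help gene delivery without the wounded tissue expressing anything, possibly because it stimulates the bacteria while each organ's susceptibility decides the outcome. That explanation is untested, but the pattern in your system is known. Cutting the root raises the share of expressing seedlings, yet GUS staining appears mainly in cotyledons and is undetectable in roots. Twelve root pools could make three good constructs look dead.

Base your sowing on cotyledons. Weigh some spare pairs and divide 30 mg by the mass of one pair. If a pair weighed 1 mg, you would need 30 seedlings per pool and 360 altogether, before allowing for germination losses. Expect about three quarters to contribute expressing cotyledons. Sow an extra batch to stain whole with intron-containing GUS, to confirm the organ. Keep removing the tips, and after the recovery day cut off the cotyledons, blot them and freeze them at once.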